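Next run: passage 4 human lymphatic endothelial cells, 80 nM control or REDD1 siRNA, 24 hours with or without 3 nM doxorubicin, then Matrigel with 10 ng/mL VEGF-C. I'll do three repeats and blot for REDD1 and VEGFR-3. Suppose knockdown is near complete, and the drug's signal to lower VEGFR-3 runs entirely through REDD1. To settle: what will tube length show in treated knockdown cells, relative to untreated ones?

A cell in this experiment first takes up siRNA and loses most of its ability to make REDD1. Because that protein turns over quickly, the existing pool soon disappears. Doxorubicin then enters and accumulates in the nucleus over hours. In a control cell, REDD1 rises, mTORC1 is restrained and VEGFR-3 declines. In a knockdown cell, by the stated assumption, the receptor is preserved.

The cell could still suffer DNA damage that impairs tube formation independently of the receptor. To change the answer, that damage would have to kill or immobilise a substantial fraction of cells within about a day. However, 3 nM is far below the hundreds of nanomolar to micromolar concentrations usually used for acute killing. Some slowing of division is plausible, but Matrigel networks form over hours through attachment, elongation and movement, with little need for division. Plating equal numbers of viable cells removes any small growth difference.

The cell is then detached, held briefly in suspension and placed on Matrigel with VEGF-C. This transfer could blur its earlier state by clipping surface receptors or allowing recovery from the drug. Yet all groups receive the same handling, internal receptor pools replenish the surface, and silencing normally lasts for days. The knockdown cell should therefore still lack REDD1 and respond to VEGF-C when measured.

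Tube length in treated knockdown cells should be close to that in untreated knockdown cells, with at most a small shortfall, and VEGFR-3 should be maintained. Treated control-siRNA cells should show increased REDD1, less VEGFR-3 and shorter networks than their untreated counterparts.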